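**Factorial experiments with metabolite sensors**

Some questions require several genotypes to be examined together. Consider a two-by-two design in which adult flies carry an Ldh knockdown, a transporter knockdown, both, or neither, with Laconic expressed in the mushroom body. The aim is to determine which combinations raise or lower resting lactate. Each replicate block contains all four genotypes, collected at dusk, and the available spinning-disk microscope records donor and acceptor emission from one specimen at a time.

Imaging a block live would stretch collection far beyond dusk. This is unnecessary, because steady-state Laconic differences can be read in briefly fixed tissue. Dissect the whole block in PBS with equal delays, give every brain 45 minutes in ice-cold 4% paraformaldehyde, then rinse and mount uniformly. Excite the donor and compare background-corrected YFP/CFP within each lobe, using brains as replicates. Higher values indicate less lactate. Because validation is sparse, confirm on this instrument that brains exposed to 40 mM lactate before fixation give lower values than PBS controls.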